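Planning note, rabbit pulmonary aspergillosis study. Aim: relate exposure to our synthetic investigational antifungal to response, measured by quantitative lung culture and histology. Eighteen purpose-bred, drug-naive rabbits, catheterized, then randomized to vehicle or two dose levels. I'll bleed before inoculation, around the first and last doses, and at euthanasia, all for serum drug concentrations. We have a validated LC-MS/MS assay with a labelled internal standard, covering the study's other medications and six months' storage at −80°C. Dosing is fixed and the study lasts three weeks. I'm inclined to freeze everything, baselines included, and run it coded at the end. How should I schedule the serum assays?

Dosing is fixed, so no concentration measured during these three weeks would change what any rabbit receives. Early assays would earn their place only by revealing something that would otherwise spoil the study beyond repair.

Suppose the final run shows higher exposure going with lower lung burden. Assay drift could mimic that if dose groups were run in separate blocks, but coded samples in mixed order remove the alignment. Interference from the other medications is covered by the validation. Sicker rabbits could have different serum composition, yet the labelled internal standard should compensate for the resulting changes in ionization. Illness might also alter clearance, which matters for interpretation, but the first-dose and last-dose samples speak to that equally well whenever they are assayed.

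Suppose instead that concentrations are low or unrelated to response. Decay in the freezer is an unlikely explanation when the oldest samples will be weeks old against six months of validated stability. Poor exposure is possible, but it would be a real finding about these doses, and there is no provision to adjust them midway.

That leaves the baselines, which would be worth running first if they might disqualify an animal. These rabbits are purpose-bred and drug-naive, and the compound is synthetic and investigational, so I see no credible source of prior exposure or endogenous drug. An unexpected background peak would still show up in the baselines and vehicle animals at the end, where it could be investigated. Drug left in a catheter could inflate later samples if dosing and sampling share a line, but that is a matter of collection technique, which baseline assays could not test.

I would freeze everything at −80°C, baselines included, and run it coded after the last euthanasia, within the validated storage period. If more than one batch is needed, keep each rabbit's samples together and spread the treatment groups across batches, with the assay's usual calibrators and quality controls. No interim run is needed.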